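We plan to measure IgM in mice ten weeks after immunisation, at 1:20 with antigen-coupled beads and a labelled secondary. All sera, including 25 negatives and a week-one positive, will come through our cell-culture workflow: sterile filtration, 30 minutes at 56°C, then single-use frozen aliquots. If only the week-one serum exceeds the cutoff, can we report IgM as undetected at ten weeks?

Best answer: Repeated thawing is the familiar worry with IgM, but single-use aliquots exclude it.

A negative from concentrated biological material can also arise when other ingredients block detection. Enzymes can miss a diatom polysaccharide in concentrated medium, possibly because neighbouring polymers inhibit them. In serum, complement can suppress bead signals severalfold and hide weak IgM, although labs see this inconsistently and anyone using unheated serum should check for it.

That requires active complement, and your workflow's half hour at 56°C inactivates it. Your negatives get the same treatment, so the cutoff is appropriate, and 1:20 suits scarce IgM. Go ahead unchanged, use the negatives' mean plus three standard deviations, and report ten-week samples below it as not detected under these conditions.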